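Dear student,

It is easy to write off a drug when bacterial counts stay high in catheter pieces implanted under a mouse's skin. Yet the drug may work if the tubes are first split open. Intact ones become plugged with tissue, which probably shields their occupants.

It is just as easy to decide that cells must touch to exchange lipid when none crosses a fine filter between them. Unfiltered donor medium may transfer it nonetheless, perhaps in droplets that the filter stops. Either experiment can fail because something never arrived. Now to your project.

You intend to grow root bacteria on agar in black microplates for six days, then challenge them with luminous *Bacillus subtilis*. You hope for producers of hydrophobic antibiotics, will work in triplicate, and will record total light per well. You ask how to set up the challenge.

Your compounds must arrive too, and an agar overlay could be your plug or filter. With *Staphylococcus aureus* it can spare a glowing border that masks producers, probably through poor diffusion. I suspect you would lose hits likewise.

Add your reporter in broth, 100 µL at 5 × 10⁵ CFU/mL. To test my suspicion, image a known hydrophobic-antibiotic producer in both formats and look for that border. Read at 24 and 48 hours and, since competition alone can lower the light, accept only wells at or below the reporter-free blank mean plus four standard deviations.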